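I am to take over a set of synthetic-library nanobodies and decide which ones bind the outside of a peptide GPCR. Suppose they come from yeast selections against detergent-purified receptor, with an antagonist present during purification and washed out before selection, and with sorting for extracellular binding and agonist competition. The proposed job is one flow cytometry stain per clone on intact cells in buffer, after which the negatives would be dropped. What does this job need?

I should stain every clone under five ligand conditions before I drop any. Nanobodies selected against nominally empty receptor can need a particular antagonist to bind on cells, so buffer alone could make a useful extracellular clone look dead or intracellular.

This is known for human angiotensin II type 1 receptor purified with losartan, with clones enriched much as mine would be. Where structures exist, the nanobody touches both receptor and drug in the pocket, and the receptor contacts alone are too weak to give a stain. Nobody knows why such clones survive selection, although leftover ligand or avidity on yeast might explain it. Adding antagonists can roughly triple the binders found in that system. For my receptor it is a risk worth a few cheap wells, and I shouldn't count on that gain.

1. I will set up no ligand, the exact purification antagonist, two other antagonists and the agonist. An analog won't do for the purification drug, because changing one functional group can abolish binding. The other antagonists stay because a clone can need a drug it never met.
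2. I will match each condition with receptor-negative cells and include a known binder.
3. I will preincubate cells with 10 µM ligand in 50 µL for 30 minutes at 4 °C.
4. I will add nanobody to 250 nM in a final 100 µL and incubate for one hour.
5. I will keep 5 µM ligand in the washes and resuspension buffer, detect bound nanobody, and gate on receptor expression.

If a clone is negative throughout, I will check that the ligands were saturating and the known binder stained. More nanobody, a bivalent format or permeabilized cells are then the first things to try, though they may not help.

I will keep anything with specific signal in any condition, titrate it with and without ligand, and leave the rest unassigned.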